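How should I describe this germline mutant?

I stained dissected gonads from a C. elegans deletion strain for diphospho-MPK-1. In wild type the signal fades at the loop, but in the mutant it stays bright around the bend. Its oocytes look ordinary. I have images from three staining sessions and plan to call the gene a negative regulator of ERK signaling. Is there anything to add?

Phosphorylation of MPK-1 and its biological output can move in opposite directions. Losing rskn-1 also lights up the loop, yet it suppresses the small oocytes of activated let-60/Ras and worsens the large oocytes of weak mpk-1. A substrate that both relays the signal and feeds back negatively could do this, although that explanation is unproven.

Before naming your gene's role, cross the deletion into both backgrounds. Compare oocyte size in singles and doubles at 20 and 25 °C. Suppressing Ras while enhancing mpk-1 means the gene promotes this output. An inhibitor should give the reverse.

Also restain, prelabeling each genotype with a different marker antibody and pooling the gonads on one slide. Set exposure on wild type and score early pachytene, midpachytene, loop and proximal oocytes separately. Ras-driven small oocytes are linked to activation in early pachytene, and loop signal alone is insufficient. Check your conclusion against HTP-1 phosphorylation.

If you want lip-1 as a comparison, test the relevant region and output yourself, because labs disagree on whether its loss raises or lowers germline signaling.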